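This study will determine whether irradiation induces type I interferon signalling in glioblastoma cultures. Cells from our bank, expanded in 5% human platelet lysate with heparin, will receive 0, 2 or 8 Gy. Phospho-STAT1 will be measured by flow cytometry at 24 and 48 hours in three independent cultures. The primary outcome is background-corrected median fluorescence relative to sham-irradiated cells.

Platelet lysate can activate interferon signalling, even at 2.5%, so sham controls may already be stimulated and understate induction. Because evidence is limited, we will check our own cultures first.

Cells will spend a provisional two or three passages in heparin-free 10% fetal bovine serum (FBS). Untreated FBS, FBS plus heparin, and lysate cultures will be compared at equal density, with all fluorescence expressed against the FBS sham. The primary analysis will use FBS cultures once their baseline is low, stable and responsive to added interferon. Lysate will qualify only if baselines and responses match.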